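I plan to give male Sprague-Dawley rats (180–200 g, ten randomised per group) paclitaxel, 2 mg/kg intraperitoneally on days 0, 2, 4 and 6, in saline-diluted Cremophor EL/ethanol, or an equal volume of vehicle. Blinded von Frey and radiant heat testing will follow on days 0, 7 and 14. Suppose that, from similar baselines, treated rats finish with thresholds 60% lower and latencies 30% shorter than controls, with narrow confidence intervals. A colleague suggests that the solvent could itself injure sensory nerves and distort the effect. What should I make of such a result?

Von Frey and radiant heat tests were developed largely on rodent hind paws, and they assume an alert animal that can bear weight and withdraw normally. Young adult Sprague-Dawley rats given a cumulative 8 mg/kg of paclitaxel fit that description well, since this low-dose regimen generally spares motor function and overall health. Weakness or sedation would also tend to raise thresholds and lengthen latencies, the opposite of the supposed result.

The solvent concern has a real basis, because Cremophor EL can be neurotoxic at sufficient exposure. Assuming the usual 6 mg/mL stock in equal parts Cremophor and ethanol, each injection delivers roughly 0.17 mL/kg of each. However, the controls receive the same solvent on the same schedule, so any sensitisation it causes on its own is already included in their values. To explain a 60% gap in threshold, solvent exposure would have to differ substantially between groups, which it will not if the vehicle is diluted identically. If solvent injury pushed the controls towards the floor of either test, it would tend to shrink the difference. Their change from day 0 will show whether any appreciable drift occurred, although that also includes growth and habituation.

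A narrower possibility is that the solvent modifies the action of paclitaxel, for example by changing its absorption. This could influence the size of the effect, but the difference would still be caused by adding paclitaxel. It would matter mainly when extrapolating to another formulation.

The result should therefore be read as good evidence that paclitaxel, in this formulation and schedule, produces mechanical hypersensitivity and heat hyperalgesia by day 14. The 60% and 30% reductions can be reported as effects relative to vehicle, alongside both groups' time courses. A saline-only group is needed only if the solvent's own effect is of interest.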